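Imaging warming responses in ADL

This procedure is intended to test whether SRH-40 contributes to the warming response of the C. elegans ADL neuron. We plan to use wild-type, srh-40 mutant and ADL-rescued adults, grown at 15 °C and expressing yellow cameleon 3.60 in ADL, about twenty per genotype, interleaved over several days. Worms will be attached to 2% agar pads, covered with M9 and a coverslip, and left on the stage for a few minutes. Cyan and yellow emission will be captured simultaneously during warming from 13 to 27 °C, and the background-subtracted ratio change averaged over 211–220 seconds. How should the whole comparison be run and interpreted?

If I imagine this giving a wrong answer, my first suspect is that warming changes the indicator itself. Cyan and yellow fluorescence and calcium binding all depend somewhat on temperature, so part of the ratio change could occur without any neuronal response. But every genotype carries the same sensor through the same ramp. That contribution could shift all the traces, yet would hardly create a mutant deficit that rescue reverses.

I also wonder about thermal focus drift and movement. Simultaneous emission capture cancels most of this, although background errors can distort dim cells. To mislead me, brightness or movement would have to differ systematically by genotype. That seems unlikely with the same reporter, and the raw channels would reveal it.

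Finally, a fixed window could mistake a delayed response for a smaller one. The full traces will show that, and either change would still indicate a contribution from SRH-40.

I would run the comparison as planned, keeping mounting time, equilibration at 13 °C and the ramp consistent, and recording temperature near the worm. For each animal, I would express the yellow-to-cyan ratio relative to its prewarming baseline, average over 211–220 seconds, and compare mutant with wild type and rescue with mutant, accounting for day. A reduced mutant response restored by ADL expression would show that SRH-40 acts in ADL to support its warming response, without proving that it senses temperature directly. A deficit without rescue would leave the attribution open, while similar responses would argue against a substantial requirement under these conditions.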